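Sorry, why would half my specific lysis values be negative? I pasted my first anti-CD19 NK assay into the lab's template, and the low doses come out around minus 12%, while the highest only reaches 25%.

My best bet is that the template is subtracting too much background. Negative values just mean that those wells read below whatever it treats as zero.

For a release assay, specific lysis is 100 × (sample minus spontaneous) / (maximum minus spontaneous), where spontaneous is targets alone and maximum is targets plus detergent. Calculate one well by hand, and check that your layout matches the template's. LDH templates also subtract an NK-only control, so medium background can accidentally come off twice. Subtract the medium blank from every well once, before anything else. If the template uses deglycosylated anti-CD19 as its baseline, use the no-antibody wells instead, since that control may still trigger killing by donor NK cells at high doses.

If the arithmetic holds, compare the raw readings for targets alone with targets plus NK cells without antibody. If targets alone read higher, suspect extra cells, different medium or volume, or edge evaporation in those wells. Next time, plate everything from one well-mixed suspension, match volumes and serum, and fill the outer wells with PBS. If spontaneous release exceeds roughly 25 to 30% of maximum, use healthier targets and handle them more gently.

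The rise of 37 points suggests that your antibody is working, and if the no-antibody wells also sit near minus 12%, you have a baseline offset. Don't set the negatives to zero. Go through the raw plate with the template's owner, since you may not need to repeat anything.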